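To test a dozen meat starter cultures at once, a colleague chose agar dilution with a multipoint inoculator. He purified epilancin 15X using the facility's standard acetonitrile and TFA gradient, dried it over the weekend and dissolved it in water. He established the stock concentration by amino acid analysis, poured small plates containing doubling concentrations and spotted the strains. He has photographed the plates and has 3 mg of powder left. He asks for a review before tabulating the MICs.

The plate design is reasonable, but the assay should be repeated with the peptide converted to its chloride salt. A weekend under vacuum removes free TFA while leaving trifluoroacetate on the peptide's positive charges. In this form epilancin 15X can give substantially higher MICs, so the starters may appear more tolerant than they are. Moving from wells to agar does nothing to change the salt in the stock.

Two apparent safeguards fall short. Amino acid analysis gets the molarity right but leaves the counterion in place. A control plate containing trifluoroacetate alone would probably support normal growth, but it would say nothing about the anion's effect on the peptide.

He should put a little powder aside and dissolve the remainder in 2 mM HCl at about 3 mL per mg, which provides around two equivalents. The solution should be frozen in liquid nitrogen and lyophilized overnight until dry, carrying off the displaced trifluoroacetate as TFA. The essential requirement is at least three full passes, each with fresh acid. This takes four to five days and should not be hurried with much more concentrated acid, which can harm dehydroamino acids. Any additional batch needs identical handling.

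Only the final solid should go into sterile water. He must quantify it again, because recovery will be incomplete and the salt weighs less. Mass spectrometry will show whether the peptide is intact, whereas ion chromatography or fluorine NMR is needed to verify the exchange. He can then pour a new twofold series and spot the strains as before.

The evidence behind this advice is modest and supplies no conversion factor, so the existing readings cannot be rescaled. He can gauge the effect on agar by pouring replicate plates with the reserved powder at matching molar concentrations. A gap of just one dilution would not establish a difference.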